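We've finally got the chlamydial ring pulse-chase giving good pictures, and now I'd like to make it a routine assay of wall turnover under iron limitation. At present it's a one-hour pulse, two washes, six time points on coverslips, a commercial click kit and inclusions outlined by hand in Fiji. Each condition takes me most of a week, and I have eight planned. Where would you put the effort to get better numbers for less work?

I'd fix the chase first. Probe retained after washing keeps labelling new wall, even against excess unlabelled D-Ala-D-Ala, so steady signal can hide rapid turnover. Chase with the MreB inhibitor MP265 (125 µM) alongside vehicle, after confirming that it blocks labelling in normal and low iron. In extra wells, wash it out after an hour and allow another hour without probe. Returning rings reveal leftover probe and active bacteria. Cross-check once with A22 (75 µM).

Then automate the outlining and move to glass-bottomed 96-well plates. Segment inclusions on a MOMP channel with CellProfiler or Cellpose, so faint rings don't bias selection, and validate against your hand outlines. Measure background-subtracted, integrated click signal per inclusion, since growth dilutes the mean.

Start with 0, 15, 30 and 60 minutes, extending if label persists. Eight conditions in duplicate then take 64 wells, plus vehicle, washout and no-probe controls. Stagger the pulses and fix everything together. Aim for 100 inclusions per well, and spend the time saved on three independent infections. Keep the click kit unless cost becomes limiting.

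Iron limitation changes bacterial size and initial labelling, so normalise each condition to its own time zero, record MOMP area and include an iron add-back. Fit one decay rate per condition per infection, reporting it as label loss during synthesis arrest, since the drug might alter breakdown. Save high-resolution ring imaging for a few representative wells.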